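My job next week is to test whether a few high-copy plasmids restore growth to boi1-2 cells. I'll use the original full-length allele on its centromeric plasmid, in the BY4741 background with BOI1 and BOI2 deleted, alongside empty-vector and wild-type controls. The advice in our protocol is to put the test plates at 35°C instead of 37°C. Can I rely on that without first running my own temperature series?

Yes, I can. Cells depending on this construct grow at 26°C, fail at 35°C, and grow quite well again at 37°C. On the hotter plate even my empty-vector control would grow, leaving little defect to rescue. The profile is already known for this allele in this background, so a single restrictive temperature is enough. A new tag or truncation would call for a fresh series at 26, 30, 35 and 37°C, but I'm leaving the construct alone. I'll score rescue after two days at 35°C, with 26°C as my permissive plate.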